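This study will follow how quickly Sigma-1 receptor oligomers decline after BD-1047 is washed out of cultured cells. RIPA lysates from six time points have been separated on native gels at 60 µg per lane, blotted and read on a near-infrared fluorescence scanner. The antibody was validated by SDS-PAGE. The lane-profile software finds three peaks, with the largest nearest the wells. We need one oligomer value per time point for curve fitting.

We will exclude the uppermost peak as probable background, since counting it would raise the baseline and flatten the curve. Heavy native loads of RIPA lysate can produce this signal without any receptor, whatever the detector or SDS-PAGE result. We will fit middle area/(middle area + lower area), representing oligomers over oligomers plus protomers. Both peaks must disappear in knockout lysate, and three hours of 2 µM BD-1047 must shift signal from lower to middle. We expect the uppermost peak to persist in the knockout and weaken at 25 µg, and will reconsider its exclusion if the knockout lacks it.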